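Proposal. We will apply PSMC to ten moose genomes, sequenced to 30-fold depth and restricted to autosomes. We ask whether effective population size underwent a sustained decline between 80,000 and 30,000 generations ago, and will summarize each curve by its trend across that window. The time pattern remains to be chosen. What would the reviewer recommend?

Review. Any pattern fixes part of the model beforehand, and a poor fixed choice can displace the quantities being fitted. In PSMC, either merging or splitting the earliest-listed time intervals can inflate one recent size estimate, depending on the genome. People interpreting that end of the curve therefore need to compare unsplit and split runs for each animal.

To mislead you, however, the inflated interval would have to enter your conclusion. Your window comes no closer than 30,000 generations to the present, well beyond the youngest intervals, and concerns a trend across several older ones. A recent spike may well appear, but it would contribute no point to that trend.

Use the standard "4+25*2+4+6" for all ten moose, bootstrap as usual, and read the trend over your stated window.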